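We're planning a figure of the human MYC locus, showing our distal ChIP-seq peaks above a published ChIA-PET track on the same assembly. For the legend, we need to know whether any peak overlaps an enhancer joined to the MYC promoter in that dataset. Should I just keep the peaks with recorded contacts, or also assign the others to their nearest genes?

You would be screening observations against a partial record, which always risks discarding real ones. That does damage when the conclusion draws on what was discarded. In gene set enrichment, for example, dropping unlinked peaks costs sensitivity, so they should go to the nearest gene.

Your legend, however, makes a claim about the record itself. You may well drop peaks that regulate MYC, but none of them has a contact in that dataset, so restoring them could never change your yes or no.

Take the first route. Intersect the peaks with the enhancers at their published boundaries, keep those contacting the MYC promoter, and cite the dataset.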